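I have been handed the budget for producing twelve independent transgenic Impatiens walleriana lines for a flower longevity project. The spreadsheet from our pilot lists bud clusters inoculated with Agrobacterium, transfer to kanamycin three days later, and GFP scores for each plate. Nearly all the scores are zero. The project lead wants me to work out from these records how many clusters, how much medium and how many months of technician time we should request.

I should rerun the pilot with six days of co-culture on almost dry filter paper, and budget from that. Three days is too short for these clusters, so scaling up our records would price in a great deal of avoidable failure.

After inoculation I will remove the suspension and set ten clusters in each agar-free 100 mm dish, on paper moistened with about 40 µL of inoculation medium, in the dark at 24°C. The low moisture is what prevents overgrowth during the longer wait.

Since the timing has not been widely confirmed, I will also include three, five, seven and nine days, with four plates per duration, and repeat the run. I will score GFP, browning and overgrowth on one fixed day after inoculation, and adopt the shortest period with near-best expression and healthy regeneration.

About three clusters in ten may fluoresce, but fewer will become lines. The number to inoculate is twelve divided by the fraction yielding a rooted, uniformly fluorescent, molecularly confirmed plant, counting one event per cluster at most. I will add a margin and mark the budget provisional until I know that fraction.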